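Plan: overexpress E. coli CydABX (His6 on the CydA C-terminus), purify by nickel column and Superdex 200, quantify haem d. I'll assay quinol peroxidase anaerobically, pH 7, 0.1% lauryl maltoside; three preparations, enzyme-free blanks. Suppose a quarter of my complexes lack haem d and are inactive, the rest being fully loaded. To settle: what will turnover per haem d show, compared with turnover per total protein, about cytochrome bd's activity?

Turnover per haem d will be about 1.33 times turnover per total protein, with protein expressed as moles of complex. The haem d figure estimates the activity of fully assembled cytochrome bd, while the protein figure understates it by 25%.

Each intact complex carries one haem d, so measuring haem d counts only the working enzyme. A protein assay also counts the inactive quarter. If intact complexes turn over at k, the blank-corrected rate gives k per haem d and 0.75k per total complex. Any contaminating protein would lower the second figure further. The gap reflects cofactor occupancy and does not mean that the loaded complexes are impaired.

Could the His6 tag make k unrepresentative? It would have to disturb quinol binding or the haem site in otherwise assembled enzyme. The CydA C-terminus is on the cytoplasmic side, across the membrane from the periplasmic Q-loop where quinol binds, so a short tag there is unlikely to interfere. Any failure to load haem d is already allowed for by the normalization, and both figures come from the same measured rate, so the tag cannot alter their ratio.

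Report turnover per haem d as the quinol peroxidase activity at pH 7 in 0.1% lauryl maltoside, giving the mean and spread of the three preparations, with the occupancy of 0.75 haem d per complex alongside.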